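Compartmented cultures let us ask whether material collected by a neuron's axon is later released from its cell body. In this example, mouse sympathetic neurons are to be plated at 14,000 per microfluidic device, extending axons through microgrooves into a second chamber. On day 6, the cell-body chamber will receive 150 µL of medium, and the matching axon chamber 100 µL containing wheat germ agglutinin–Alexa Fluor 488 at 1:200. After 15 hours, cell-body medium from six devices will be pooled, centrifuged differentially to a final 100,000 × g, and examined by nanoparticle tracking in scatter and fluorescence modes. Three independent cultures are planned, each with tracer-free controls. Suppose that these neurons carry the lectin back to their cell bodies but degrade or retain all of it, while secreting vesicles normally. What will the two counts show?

Scatter mode counts all sufficiently large particles, whereas fluorescence mode counts only those carrying enough dye. If the neurons retain or degrade all the transported lectin, a fluorescent particle would have to acquire its label by another route.

The obvious route is diffusion through the microgrooves. Leaked lectin could bind glycans on secreted vesicles, and tracer-free controls would not correct for this because they have nothing to leak. However, the cell-body chamber holds 50 µL more than its matching axon chamber, which drives flow against the tracer. As rough estimates for typical grooves, the flow is several micrometres per second, while a protein of this size diffuses along a groove at an effective few tenths of a micrometre per second. The grooves pass so little fluid that the volume difference should persist for 15 hours. Appreciable leakage would require a failed seal or loss of that pressure head, neither of which is expected in sound devices.

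The tracer-treated cultures could also release free dye after degrading the lectin, another contribution absent from the controls. Yet Alexa Fluor 488 is hydrophilic, has little tendency to label membranes and will not pellet at 100,000 × g. Individual dye molecules are also far too dim to be tracked as particles.

Finally, the scatter count will include some particles from medium and debris. These should be similar in both groups, so they inflate the absolute vesicle count without creating a difference.

Scatter mode should therefore show a substantial particle population, with about the same concentration and size distribution in treated and control cultures. Fluorescence mode should show almost no particles, matching the tracer-free background, even though the cell bodies themselves may be brightly labelled.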